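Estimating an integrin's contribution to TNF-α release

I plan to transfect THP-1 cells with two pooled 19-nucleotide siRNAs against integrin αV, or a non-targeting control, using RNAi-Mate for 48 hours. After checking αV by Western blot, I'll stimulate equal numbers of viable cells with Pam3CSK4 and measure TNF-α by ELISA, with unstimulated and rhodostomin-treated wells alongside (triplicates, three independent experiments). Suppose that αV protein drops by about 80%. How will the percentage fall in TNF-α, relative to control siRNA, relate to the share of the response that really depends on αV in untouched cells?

An siRNA destroys its target mRNA, and the protein then declines through turnover and cell division. An 80% drop on a blot is a population average: every cell might retain a fifth of its αV, or a fifth of the cells might have escaped transfection. Either way, some αV-dependent signalling survives.

The percentage fall in TNF-α will therefore probably underestimate the true share. If the dependent response is proportional to αV, the fall will be about 0.8 times that share. For example, a true contribution of 50% would give a fall of roughly 40%, after subtracting unstimulated release. If cells have spare integrin, so that the remaining fifth supports much of the signal, the fall could be considerably smaller.

Could the treatment also lower TLR2 and exaggerate the effect? Any loss caused by the reagent or by duplex RNA in general is shared by your non-targeting control, and using equal viable cell numbers accounts for cell loss. A bias would require one of these particular sequences to suppress TLR2 substantially by chance. That is possible, but nothing here suggests it, and it is not the outcome to expect.

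Read the fall as a probably conservative estimate, and divide it by 0.8 only as a rough correction that assumes proportionality. Rhodostomin having little further effect after knockdown would support a shared target, although it also binds other RGD-recognising integrins.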